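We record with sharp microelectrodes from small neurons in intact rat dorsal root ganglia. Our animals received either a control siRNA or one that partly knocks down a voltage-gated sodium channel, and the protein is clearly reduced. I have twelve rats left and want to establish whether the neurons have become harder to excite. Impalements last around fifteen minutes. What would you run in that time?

The usual first choice is to increase square pulses until one spike appears. However, sudden depolarization recruits the remaining sodium channels before they inactivate, potentially concealing your knockdown.

Give each neuron both 1 s steps and 1 s ramps, up to a fixed ceiling that fires most controls. Continue steps to fourfold threshold, counting spikes. Compare ramp thresholds and the share of cells responding. Neurons that answer only steps stay in, censored at the ceiling, because they may be the most affected. This extrapolates from cultured cells, so pilot the current range in your ganglia.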